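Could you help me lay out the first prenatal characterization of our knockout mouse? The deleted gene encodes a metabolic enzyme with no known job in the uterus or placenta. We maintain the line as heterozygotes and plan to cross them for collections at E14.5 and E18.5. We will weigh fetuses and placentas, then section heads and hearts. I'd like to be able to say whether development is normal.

The most valuable addition is a set of pregnancies in which both parents are wild type. Comparing siblings tells you what a fetus's own genotype does, but misses anything they all share.

That blind spot matters in one C57BL/6J Dio3 line. Around E14.5, intercross fetuses are equally light whatever their genotype, and even some wild types have malformed palates and hearts. Whether your gene behaves similarly is an open question, and its lack of a known placental role is no guarantee either way. Start with this design.

1. Schedule wild-type × wild-type matings for both ages, in the same weeks as the intercrosses. Use your own colony and match breeders for age and parity. Poorly matched controls could manufacture a phenotype.

2. Genotype every fetus and maintain four groups: intercross nulls, intercross heterozygotes, intercross wild types, and wild types from the control cross. The two wild-type groups must never be pooled.

3. Compare fetal and placental weights among siblings, then between the crosses.

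4. Treat each age as its own analysis. Dio3 intercross fetuses go from lighter than controls at E14.5 to heavier at E18.5, so combining ages can obscure both differences.

5. Score palates and hearts in all four groups, plot defects against weight, and examine them again near term. Don't assume that a defect in a small fetus would have corrected itself.

6. If the wild-type groups differ, verify the gap with tightly timed matings, using your heterozygotes' wild-type siblings as control parents and litter means as the data points.

7. If it holds, present both baselines. Before blaming the mother or a hormone, cross heterozygotes with wild types in both directions and measure the relevant hormones.

Reserve the control breeders now, and base any statement about normal development on both comparisons.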